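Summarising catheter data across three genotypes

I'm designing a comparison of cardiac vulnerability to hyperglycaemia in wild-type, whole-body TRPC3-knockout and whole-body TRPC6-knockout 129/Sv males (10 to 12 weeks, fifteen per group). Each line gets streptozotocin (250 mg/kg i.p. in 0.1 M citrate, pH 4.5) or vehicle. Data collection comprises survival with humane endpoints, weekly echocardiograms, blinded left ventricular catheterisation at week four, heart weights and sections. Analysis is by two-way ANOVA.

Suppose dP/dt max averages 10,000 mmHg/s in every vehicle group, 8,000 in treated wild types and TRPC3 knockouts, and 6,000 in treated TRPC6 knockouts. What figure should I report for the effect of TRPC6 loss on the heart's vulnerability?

Vulnerability here means the fall caused by treatment, so the comparison is between each line's drop from its own vehicle group. Before attributing that difference to TRPC6, consider what else the treatment does.

Streptozotocin could make one line more diabetic than another. That matters most at doses that leave a variable fraction of beta cells alive, whereas 250 mg/kg should destroy nearly all of them in each line on this shared background. A glucose difference large enough to double the cardiac deficit is therefore unlikely, and the readings you take to confirm diabetes would reveal it.

At this dose, streptozotocin also injures kidneys and causes dehydration and wasting, which can lower dP/dt max through reduced filling or remove animals before week four. Shared effects cancel in the comparison, as do those of the citrate injection and anaesthetic. A spurious extra 2,000 mmHg/s would need a substantial difference specific to treated TRPC6 knockouts, which should show in heart rate, end-diastolic pressure or echo dimensions. Nothing given suggests one. Greater loss of the sickest knockouts would probably understate their deficit, so give survival alongside the result.

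Report the genotype-by-treatment interaction: TRPC6 loss adds 2,000 mmHg/s to the streptozotocin-induced fall in dP/dt max, calculated as 4,000 minus 2,000. That is a 40% decline against 20% in wild types, or 20 percentage points more and twice the decline. The corresponding figure for TRPC3 loss is zero. Give the 95% confidence interval for that specific contrast from your ANOVA, and describe it as the effect of whole-body TRPC6 loss among mice reaching week four.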